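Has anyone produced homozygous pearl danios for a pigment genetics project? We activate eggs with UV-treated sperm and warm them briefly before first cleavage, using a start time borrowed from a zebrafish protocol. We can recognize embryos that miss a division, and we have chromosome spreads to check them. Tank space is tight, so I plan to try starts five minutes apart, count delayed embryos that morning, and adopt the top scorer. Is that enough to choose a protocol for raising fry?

Best answer: That would identify efficient doubling, but could leave you with very few healthy fry. In zebrafish, expect something like two thirds of cleanly stalled embryos to be deformed or dead within a day, with losses depending on the stage heated. They tolerate heat best just after pronuclear fusion and before prophase, about 18 minutes in at 28 °C. That opening falls between the two traditional shock times and lasts only about two minutes, so five-minute spacing could jump over it.

This pattern is not established for pearl danios. Treat the stage as a candidate and work out your own clock.

Fertilize synchronously at a fixed temperature, and preserve unheated samples every two minutes until first cleavage. Label DNA, α-tubulin and γ-tubulin to identify when fusion finishes. Next, heat sibling batches at two-minute spacing around that moment, with your current time as a reference, and repeat with several females.

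Retain regularly cleaving embryos that run one division late, whichever cleavage they missed. Follow them through swim bladder inflation, and compare normal fry per treated egg. Finally, verify diploidy with your spreads and gynogenesis by the absence of a paternal marker.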